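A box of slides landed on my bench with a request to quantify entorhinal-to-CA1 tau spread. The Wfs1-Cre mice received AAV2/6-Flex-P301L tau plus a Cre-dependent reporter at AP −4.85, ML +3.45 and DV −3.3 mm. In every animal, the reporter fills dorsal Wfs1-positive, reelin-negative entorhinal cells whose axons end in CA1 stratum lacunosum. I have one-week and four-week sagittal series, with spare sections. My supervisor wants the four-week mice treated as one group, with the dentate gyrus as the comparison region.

A hasty count would call every tau-positive CA1 neuron a recipient, although CA1 expresses Wfs1 and stray virus could make some cells produce their own tau. I will include the routine control for that.

Is the grouping itself safe? It would be misleading if some injections were ventral. At these AP and ML coordinates, DV −3.7 sends tau toward the dentate with weaker CA1 labeling, even in Wfs1-Cre mice. But these injections were at DV −3.3, and the reporter shows the dorsal CA1 pathway in every animal. That concern does not apply. I can use one group as requested, with no further depth pilot.

First, I will enter each injection's center and ventral extent in the usual placement record, before viewing the hippocampal tau channel.

Second, I will take the four-week sections from about 0.9 to 3.2 mm lateral and outline CA1 and the dentate. I will score a soma as positive when its human tau signal is at least double that of negative neurons in the same image.

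Third, I will divide each count by its subfield's area and calculate CA1 density minus dentate density, giving one value per mouse. I expect positive values, with tau in stratum lacunosum, CA1 pyramidal cells and the subiculum, and little in the dentate. I have no basis for demanding a particular ratio.

Fourth, I will examine the one-week series, where tau should be largely restricted to entorhinal neurons. On spare four-week sections, I will run in situ hybridization for transgene RNA alongside tau staining. Only a small share of tau-positive CA1 cells should carry it.

If those checks hold, I will summarize the four-week animals together and report the CA1 signal as spread from the entorhinal cortex.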